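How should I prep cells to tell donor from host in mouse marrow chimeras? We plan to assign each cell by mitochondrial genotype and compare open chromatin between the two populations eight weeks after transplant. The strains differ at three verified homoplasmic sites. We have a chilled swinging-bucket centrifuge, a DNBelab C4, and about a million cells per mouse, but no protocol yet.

Best answer: The familiar warning about unreliable rare variants doesn't apply, since your markers are homoplasmic.

The catch is that you must preserve whole cells to retain mtDNA, then amplify from what you preserved. Chemical bridges that hold a sample together can also get in an enzyme's way, to a degree that varies between kits. So be careful about lifting a fixation step from another machine.

A search will lead you to formaldehyde, as used on 10x. It transfers poorly to C4, giving just 10–20% mitochondrial fragments in cell lines, perhaps because crosslinks inhibit PCR once cells are encapsulated. With only three informative positions, your shallowest cells could go unassigned.

Use ice-cold absolute methanol. In cell lines it gives roughly four times the mitochondrial share, plus better transcription start site enrichment, and marrow should come out near 50%. Resuspend washed cells in 1 mL, leave on ice for 10 minutes, spin at 300 × g for 5 minutes at 4°C, and wash in cold PBS. Permeabilize for 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Wash three times without detergent, then count and tagment.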